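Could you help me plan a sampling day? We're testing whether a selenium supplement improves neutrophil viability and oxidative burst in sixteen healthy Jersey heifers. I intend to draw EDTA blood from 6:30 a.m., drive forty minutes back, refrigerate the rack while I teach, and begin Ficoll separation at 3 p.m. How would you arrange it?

Move the separation to 9:30 at the latest, three hours after your first heifer, or bleed on a day without teaching. Refrigerated heifer blood yields about 90% viable neutrophils for three hours, but only about 80% by six, with weaker burst. Your afternoon readings would include storage damage, and ACD tubes would not preserve viability any longer. Keep the blood at a steady 4°C, alternate supplemented and control animals, and record each tube's wait. Allow a later start only if delayed tubes match partners from the same heifers processed immediately.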